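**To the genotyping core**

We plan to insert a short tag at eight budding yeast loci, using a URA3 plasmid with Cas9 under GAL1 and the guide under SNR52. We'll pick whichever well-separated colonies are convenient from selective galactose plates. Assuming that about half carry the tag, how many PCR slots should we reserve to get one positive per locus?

**Reply**

Convenient colonies tend to be big, and when a construct slows growth, the biggest may be those that have disabled it. That is a problem for editing plasmids with two GAL1 promoters. Recombination between the copies probably removes editing machinery, giving large, poorly edited colonies, so users of those vectors should pick small ones.

This route needs a second GAL1, and your guide uses SNR52. Single-GAL1 plasmids also give mixed sizes, but with no detected difference in editing.

Pick as planned. At 50% editing, five colonies give a better than 95% chance of a positive at each locus, so reserve forty slots plus controls. Send primers lying outside the donor arms, and we'll sequence the clean positives.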